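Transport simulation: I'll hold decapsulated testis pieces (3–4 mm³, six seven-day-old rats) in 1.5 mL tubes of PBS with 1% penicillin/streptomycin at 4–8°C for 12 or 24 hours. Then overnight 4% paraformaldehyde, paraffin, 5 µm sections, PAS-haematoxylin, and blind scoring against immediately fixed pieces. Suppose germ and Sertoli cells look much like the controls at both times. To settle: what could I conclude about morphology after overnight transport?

I picture a Sertoli cell or spermatogonium in the middle of one piece. Its blood supply stops, but a fragment roughly 1.5 mm across cools within minutes in cold buffer, and its energy demand falls something like tenfold. PBS supplies no fuel and cold slows its ion pumps, so over the following hours it gradually gains sodium and water. If that became severe, I would see swelling, vacuoles or detachment from the basement membrane, particularly centrally. Sections resembling the controls suggest that such injury stayed small.

Could fixation hide it? Paraformaldehyde and paraffin processing shrink testis tissue and blur fine nuclear detail, so slight swelling might be lost. However, these small pieces should fix adequately overnight, the controls are processed identically, and pyknosis or cord disruption would remain visible. I doubt that changes the comparison.

I also notice that the cell goes from cold storage into fixative without ever resuming work at body temperature. Apoptosis proceeds poorly in the cold, so damage that emerges on rewarming would go unseen. That matters for later culture or grafting, but the question here is structure on arrival, which is the state being fixed.

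I would conclude that seven-day-old rat testis pieces of this size retain germ and Sertoli cell morphology by light microscopy for up to 24 hours in PBS with antibiotics at 4–8°C. That supports overnight transport for morphological purposes, provided the shipment holds that temperature. Claims about viability or developmental potential would need testing after rewarming.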